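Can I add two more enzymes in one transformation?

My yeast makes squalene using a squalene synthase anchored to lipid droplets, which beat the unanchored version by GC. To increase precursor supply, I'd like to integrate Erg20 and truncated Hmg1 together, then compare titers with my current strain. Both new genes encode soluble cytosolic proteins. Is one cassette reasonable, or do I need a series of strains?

Both additions stay in the cytosol, so your synthase remains the only engineered protein on the droplets. Screening enzymes individually matters when several carry anchors, because they appear to compete for surface and can yield less than the best one alone. Labs disagree about that penalty, so check against your single fusion if you ever anchor a second enzyme. Your present cassette takes up no droplet space. Integrate both genes together, pick several verified transformants, and compare their squalene titers with the current strain under matched conditions.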